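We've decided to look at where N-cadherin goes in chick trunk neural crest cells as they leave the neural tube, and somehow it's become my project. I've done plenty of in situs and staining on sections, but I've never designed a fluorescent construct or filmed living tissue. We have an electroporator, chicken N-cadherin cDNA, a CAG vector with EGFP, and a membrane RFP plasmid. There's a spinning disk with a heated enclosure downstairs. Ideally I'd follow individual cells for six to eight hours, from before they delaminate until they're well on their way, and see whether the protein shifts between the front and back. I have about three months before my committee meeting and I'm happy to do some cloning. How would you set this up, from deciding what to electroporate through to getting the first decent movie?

I'd electroporate a passive N-cadherin reporter with your membrane RFP and film trunk slices. Excess N-cadherin blocks delamination, and removing adhesion alone risks a dominant negative, probably because the tail competes for catenins. So delete extracellular repeats EC2 to EC4 and replace the tail with EGFP. Keep the signal peptide, prodomain, EC1, EC5, transmembrane segment and the few charged residues after it. This should pair sideways with endogenous N-cadherin. Sequence it and make endotoxin-free DNA.

The design needs validating in crest, so titrate first. Try 0.2, 0.5 and 1 µg/µl with 0.5 µg/µl RFP, alongside RFP alone. Fill the trunk neural tube at HH11 to 13 and start with five 50 ms pulses at 15 to 20 V. Section the next day and choose the lowest visible dose that allows normal emigration and matches endogenous staining with a tail-specific antibody. Crest cells downregulate N-cadherin as they leave, so trust the reporter only where that staining persists. If they disagree, try low-dose full-length N-cadherin, replacing its stop codon with a short flexible linker and EGFP.

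For filming, cut 200 to 300 µm transverse slices 12 to 16 hours after electroporation, at epithelial somite levels. Embed them in collagen on glass-bottomed dishes in supplemented, phenol-red-free Neurobasal, humidified at 37 to 38 degrees with 5% CO2. At 40x, collect 30 to 40 µm every three to five minutes, choosing dim cells. If slices prove difficult, neural tube explants on fibronectin are easier, though they lose the normal surroundings.

Compare front and back using the GFP/RFP ratio, so membrane folds don't masquerade as enrichment. Intracellular GFP may be Golgi, vesicles or the full-length fusion's cleaved tail.

Allow three weeks for cloning, three for titration and six for movies, and practice slicing with RFP alone while you clone.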